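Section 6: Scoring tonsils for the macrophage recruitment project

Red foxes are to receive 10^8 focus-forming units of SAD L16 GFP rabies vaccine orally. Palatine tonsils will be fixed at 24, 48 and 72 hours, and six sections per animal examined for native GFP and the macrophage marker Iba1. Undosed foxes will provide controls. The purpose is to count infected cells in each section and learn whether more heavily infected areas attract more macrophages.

1. Include an antibody to nucleoprotein (N) and search that channel first. Some cells here show N without detectable GFP, so a green search could overlook infection. The imbalance looks stronger at 48 and 72 hours, but has yet to be measured.
2. Enter GFP status beside every candidate. It provisionally indicates active viral gene expression, and N scoring, while feasible, has no demonstrated edge in accuracy.
3. Use identical settings on all slides, with cutoffs from undosed foxes, so that time points are comparable.
4. Chart cell densities and the N-only share over time. This shows whether the choice of signal matters.
5. If N-only cells are numerous or gaining, check them against Iba1 and cytokeratin. They might be phagocytes holding antigen, and counting one cell as both infected and recruited would create a false association. Position won't settle it, because immune cells enter epithelium.
6. Relate macrophage numbers to GFP counts when N-only cells remain rare. Otherwise use N counts that include intact epithelial cells with inclusions, keeping N-positive phagocytes and debris in a separate tally.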